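Can a negative control conceal a positive result? CLR03 is used as an inactive counterpart to the inhibitor CLR01, yet at higher doses it reduces the viability of fibroblasts in serum-free medium, for unexplained reasons. Signals from control wells fall, and true inhibition looks small beside them.

In psychology, a quiet nature film serves as a control for procedures that induce detachment. Viewed alone in a dim room, it induces some detachment too, perhaps because viewers become passively absorbed. Both controls partly imitate the treatment, which is consequently underestimated.

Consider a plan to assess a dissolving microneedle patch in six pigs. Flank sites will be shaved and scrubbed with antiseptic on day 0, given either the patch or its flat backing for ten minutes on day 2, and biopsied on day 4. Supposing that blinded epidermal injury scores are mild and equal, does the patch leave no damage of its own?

The only baseline here is skin that has itself been worked on. Where groundwork generates the measured outcome, equal scores can conceal a real effect. Backing sites may be damaged just as CLR03 wells are, so the patch could be wrongly cleared.

Horse skin can carry microscopic ulcers and inflammation days after shaving and scrubbing, while appearing recovered. Whether pig skin does so needs checking. Add untouched sites and sites given preparation alone. If preparation causes ulcers, withhold the safety claim and pilot an untested remedy: gentle clipping, with shaving deferred until immediately before biopsy.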